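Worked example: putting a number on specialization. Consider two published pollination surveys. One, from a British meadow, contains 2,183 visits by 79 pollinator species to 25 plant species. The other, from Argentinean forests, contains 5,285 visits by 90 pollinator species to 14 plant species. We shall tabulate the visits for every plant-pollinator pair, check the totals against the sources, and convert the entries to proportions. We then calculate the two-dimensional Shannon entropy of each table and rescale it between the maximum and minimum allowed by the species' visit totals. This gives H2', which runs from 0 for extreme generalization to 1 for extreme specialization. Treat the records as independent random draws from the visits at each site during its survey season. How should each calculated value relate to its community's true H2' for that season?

Let's start with what entropy needs. It is defined on probabilities, so substituting observed proportions relies on representative counts that capture most of the probability. We have independent random draws, and thousands of them. Could missed interactions and unequal effort still drive the result?

A finite sample looks patchier than its source, which lowers the joint entropy and tends to raise H2'. The meadow has 1,975 possible pairs for 2,183 visits, while the forest has 1,260 for 5,285. That would be thin for the meadow if visits were spread evenly. But pollination visits are normally concentrated among a few common species, and entropy weights pairs by frequency, so the many rare or absent pairs contribute little. Rescaling against the observed species totals also accounts for differences in table size and abundance, though it does not remove all sampling bias.

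We can size the remainder roughly as the number of occupied cells, minus the numbers of rows and columns, divided by twice the visit count. If we assume 300 to 400 occupied cells, we get about 0.05 to 0.07 nats for the meadow and 0.02 to 0.03 for the forest. Against a plausible entropy range of around two nats, that is a few hundredths of H2', somewhat more allowing for unseen links. It would matter only for a very close comparison.

So we expect each calculated value to lie close to its community's true seasonal H2', with a slight overestimate that is probably larger in the meadow. A substantial difference between the sites would reflect specialization despite the unequal effort.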